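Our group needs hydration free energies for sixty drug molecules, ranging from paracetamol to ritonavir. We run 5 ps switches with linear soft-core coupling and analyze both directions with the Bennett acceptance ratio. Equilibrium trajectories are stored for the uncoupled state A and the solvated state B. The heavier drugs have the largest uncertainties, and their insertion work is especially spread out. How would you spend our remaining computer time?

The broad insertion work for your heaviest drugs is the clue. It suggests that water remains inside the emerging molecule until it is violently ejected. A linear ramp cannot respond to that delay, but enveloping distribution sampling can.

1. Retain soft-core Lennard-Jones and electrostatics. With those definitions, extract each drug's mean μ and standard deviation σ of ΔU = U_B−U_A at both endpoints, making sure singular overlaps don't dominate.
2. Define the moving offset E(λ) = (1−λ)μ_A + λμ_B.
3. Choose s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10. With s negative, configurations trailing the offset feel stronger coupling, so their cavities form earlier.
4. Drive λ at constant speed each way under U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E(λ))/kT)], counting the offset's contribution to work.
5. Run Bennett as before, then add E(1) to the hydration estimate.

Pilot this on ritonavir, since the benefit is established for only one force field. Tune α by comparing (⟨W_forward⟩ + ⟨W_backward⟩)/2 with your current value. Expect less gain for paracetamol. Wherever forward and negated backward work scarcely overlap, extend to 10 ps or longer.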